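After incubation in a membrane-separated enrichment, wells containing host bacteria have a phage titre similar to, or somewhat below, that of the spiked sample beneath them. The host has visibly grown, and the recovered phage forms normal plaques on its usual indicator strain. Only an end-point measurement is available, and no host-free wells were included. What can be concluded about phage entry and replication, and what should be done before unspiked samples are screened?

Infectious phage reached the wells, but you haven't shown replication. Diffusion alone could bring the titre close to that of the sample, although modest replication offset by adsorption could look the same. Host growth doesn't exclude infection, and plaques on the indicator don't show that the enrichment host is susceptible. Entry was through the membrane only if there were no leaks or splashes.

Before screening, I'd do the following:

1. Titre the phage on both the enrichment host and the indicator. If it plates poorly on the host, choose a better-matched control pair.
2. Repeat with a low spike, around 10^3 to 10^4 PFU/mL, so amplification is obvious. Use triplicate host and host-free wells, with a separate host-free reservoir too, since progeny can diffuse back. Seal every well with adhesive PCR film and check that volumes hold, since loosely lidded wells can lose liquid and give lower titres despite touching the sample.
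3. Add phage directly to host in a separate well to test whether the conditions support replication.
4. Titre wells and reservoirs at the start, after a few hours, and at 24 and 48 hours, resealing each time. Streak host-free wells to check for bacterial leaks.

Proceed when host wells reproducibly exceed both input and host-free wells, ideally a hundredfold. If direct inoculation fails, check calcium, magnesium and host growth phase, and aeration if the host grows poorly when sealed. If only direct inoculation works, phage probably arrives after growth has slowed, so lower the inoculum, clear bubbles and rock gently, or fall back on mixing filtered sample directly with host.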